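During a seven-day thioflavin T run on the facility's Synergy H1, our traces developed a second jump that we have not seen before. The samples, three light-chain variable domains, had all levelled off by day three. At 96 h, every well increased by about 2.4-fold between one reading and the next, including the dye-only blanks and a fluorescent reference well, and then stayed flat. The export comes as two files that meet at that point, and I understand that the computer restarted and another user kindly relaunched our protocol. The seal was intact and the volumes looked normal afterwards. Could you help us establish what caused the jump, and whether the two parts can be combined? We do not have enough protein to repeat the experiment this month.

The likeliest cause is a gain change at relaunch, probably because automatic gain was recalculated. Aggregation cannot explain the same jump in the blanks and reference.

Compare the actual gain in both files, then read height, optics position and wavelengths.

If only gain differs, you can combine them without repeating the experiment. Divide the second part by the reference well's after/before ratio, averaging several readings on each side, then subtract blanks. Check that all wells join smoothly and none overflowed, since saturated readings are unrecoverable. Align the files by timestamp, keep the originals and report the correction.

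If they do not join, analyse the first 96 h alone, which already contains all three plateaus. For future runs, save a fixed gain in the protocol.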